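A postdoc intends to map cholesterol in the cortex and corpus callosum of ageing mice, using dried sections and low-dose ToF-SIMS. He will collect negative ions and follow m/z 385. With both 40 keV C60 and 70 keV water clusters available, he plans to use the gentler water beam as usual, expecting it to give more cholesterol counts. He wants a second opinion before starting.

His expectation is right for this run. Assuming that a gentler beam gives more counts goes wrong in positive mode, at m/z 369 in dried mouse brain. There, at low dose, 40 keV C60 outperforms 70 keV Ar/CO2, which scarcely shows cerebellar grey matter, and it can even outcount water. Water is still the first choice for grey matter in that polarity, because C60 shows it inconsistently across laboratories.

He, however, is collecting negative ions. At m/z 385 in dried brain, water gives more cholesterol signal than C60 in both grey and white matter, while C60 and Ar/CO2 are both weak in grey matter. Changing beams would cost him signal in the cortex and the corpus callosum alike.

At 70 keV, he can use CO2-doped clusters of around 20,000 water molecules and a dose of around 1e12 ions/cm², holding these constant across ages. The plan is sound, and he should run it as proposed.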